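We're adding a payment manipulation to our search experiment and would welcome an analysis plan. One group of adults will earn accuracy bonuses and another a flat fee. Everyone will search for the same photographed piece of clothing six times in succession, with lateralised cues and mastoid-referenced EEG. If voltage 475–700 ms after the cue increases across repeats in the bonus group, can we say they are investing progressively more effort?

That increase would not establish it. Adults repeatedly searching for a photographed object show a late voltage that becomes less negative while their performance improves and contralateral delay activity (CDA), a storage index, falls. A waning negativity can look just like a growing effort-related positivity.

Inspect polarity and scalp maps in both groups, and score 200–250, 350–450 and 475–700 ms separately to keep earlier repetition effects distinct. Call the late increase a voltage change, and test your payment hypothesis with the group-by-repetition interaction in response time, accuracy and CDA.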